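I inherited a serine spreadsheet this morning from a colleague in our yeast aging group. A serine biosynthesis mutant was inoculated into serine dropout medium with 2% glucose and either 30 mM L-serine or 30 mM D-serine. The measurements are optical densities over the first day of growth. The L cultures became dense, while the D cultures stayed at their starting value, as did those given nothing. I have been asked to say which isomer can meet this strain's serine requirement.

The concentration makes me pause briefly. When yeast are left to age in spent complete medium, this much D-serine can keep them alive longer, though less effectively than L-serine. Treating it as a blank in that setting would make the L benefit look too small, and I would want survival curves across doses against untreated cells.

But my readings cover initial growth in dropout medium, and my question is whether the compound supplies a missing nutrient. This assay measures that directly. No stationary-phase lifespan enters the calculation, so there is no survival baseline to distort. The ordinary reading holds.

I will subtract the medium blank, plot each replicate, and compare the increase in density with that of the cultures given nothing. Growth with L-serine shows that the inoculum was viable and the medium otherwise adequate. The flat unsupplemented curve confirms the requirement, and the equally flat D curve shows no rescue.

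My answer will be that L-serine meets this strain's requirement under these conditions and D-serine does not. I need no further experiment to send that.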